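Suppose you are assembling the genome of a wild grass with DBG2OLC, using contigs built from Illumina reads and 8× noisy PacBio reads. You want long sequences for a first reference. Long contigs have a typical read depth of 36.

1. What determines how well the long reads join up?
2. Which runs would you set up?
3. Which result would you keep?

1. DBG2OLC overlaps long reads through shared contigs, so the contig set matters. In the spider Stegodyphus dumicola, with roughly 9× PacBio, filtering contigs by depth and length improves assembly length and contiguity. Whether grasses benefit is unsettled.

2. Holding settings constant, run all contigs, those above 300 bp, and those above 300 bp with depths of 18 to 54. Lower that floor in another run if the plant is heterozygous.

3. Keep a filtered assembly only if it improves length and contiguity without worsening conserved-gene or read-mapping checks after polishing. Otherwise, keep the unfiltered one.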